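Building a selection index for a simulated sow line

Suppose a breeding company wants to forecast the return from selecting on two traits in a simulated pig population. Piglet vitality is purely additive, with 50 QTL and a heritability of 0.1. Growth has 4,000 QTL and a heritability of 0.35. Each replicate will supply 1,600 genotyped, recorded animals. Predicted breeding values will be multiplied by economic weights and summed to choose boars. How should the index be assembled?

An index can be no better than its inputs, so choose a predictor for each trait separately. GBLUP suits growth. For vitality it gives up accuracy: in simulated pigs, a tuned random forest predicts an additive trait with about 50 QTL better, particularly when records are this few and noisy. That lead disappears by 100 QTL.

Set aside one replicate and tune the forest's markers per split and leaf size against true breeding values. Fit the forest and GBLUP to the same remaining replicates, and compare their correlations with true vitality values in a later generation.

Forest predictions are too compressed, so entering them raw would underweight vitality. In the tuning replicate, take animals excluded from training and regress true values on predictions to obtain an intercept a and a slope b. Expect b to exceed one. Replace each forest prediction p with a + bp.

With economic weights w₁ and w₂, choose boars on I = w₁(a + bp) + w₂g, where g is the GBLUP prediction for growth.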